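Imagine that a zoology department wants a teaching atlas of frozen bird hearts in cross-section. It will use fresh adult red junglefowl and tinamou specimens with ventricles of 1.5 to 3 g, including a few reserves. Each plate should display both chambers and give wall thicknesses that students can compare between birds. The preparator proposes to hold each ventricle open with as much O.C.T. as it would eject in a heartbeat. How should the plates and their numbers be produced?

Each number will be a distance on a photograph of frozen tissue, so the procedure follows from what determines that distance.

1. Thickness changes with contraction, so all hearts must stop in the same state. Rinse in 0.9% NaCl and arrest in diastole in cold 40 mM NaCl, 100 mM KCl, 2 mM CaCl₂, 1.8 mM K₂HPO₄ and 10.1 mM Na₂HPO₄, pH 7.4.

2. Larger hearts hold more, so the fill needs a mass. Within six hours of death, remove atria, outflow tract and fat, blot, and weigh to 0.01 g. For M grams, predicted stroke volume is 0.175 × M^1.05 mL per ventricle.

3. A wall must be whole to be measured, and this is where the proposal fails. With that entire volume inside, expect the right ventricular wall to rupture at freezing. Inject half, which keeps both chambers distinct and both walls measurable in these birds. The factor of one half comes from bench experience and is not derived from theory. A 2.2 g heart has a predicted stroke volume of 0.40 mL and so receives 0.20 mL per side.

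4. Plates are comparable only at a common fill fraction, so confirm it on the reserves, viewing the right wall before freezing and after cutting. If it tears beforehand, inject less and look for dissection damage. If it tears only afterwards, try less medium first. If cavities collapse, exclude leaks before adding more.

5. Slanted cuts exaggerate thickness. Align each heart on its long axis, freeze it, and cut transversely every 500 micrometres, taking calibrated photographs on the holder.

6. Thickness varies with position, so use a landmark. Take the last two consecutive sections toward the apex that show the right atrioventricular valve, and average ten measurements spanning each free wall in each.

7. A circle with the section's total area A has diameter 2 × √(A/π). Divide thickness by this diameter to allow for heart size, and print that ratio beside each plate.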